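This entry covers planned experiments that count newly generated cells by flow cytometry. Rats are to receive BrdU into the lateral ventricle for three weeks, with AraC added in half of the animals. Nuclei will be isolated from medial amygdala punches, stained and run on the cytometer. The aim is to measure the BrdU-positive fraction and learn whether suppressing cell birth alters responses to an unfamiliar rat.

1. Take BrdU out of the pump. In rats, ventricular delivery labels many cells beside the ventricles but few or none laterally, probably because effective concentrations extend only a short distance. A cytometer cannot detect label that a nucleus never incorporated.

2. Inject BrdU intraperitoneally once daily throughout treatment, in every group. General practice is 50–200 mg/kg. Use the lowest dose that gives reliable counts without impairing growth. Systemic labeling is workable in the medial amygdala, which makes it the best available choice.

3. Before booking the main cohort, run a few AraC and vehicle rats at the intended age, dose and duration. This is the most important step, because ventricular AraC leaves medial amygdala counts about unchanged. Without the check, normal behavior could be mistaken for evidence that the new cells do nothing.

4. Take a medial amygdala punch and a separate periventricular punch from each brain. The second is the positive control for drug action. Keep ventricular tissue out of the amygdala sample, since its response could be credited to the wrong region.

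5. Process the groups together with identical gates, and set background using tissue from a rat given no BrdU. Express positive nuclei per fixed number of nuclei analyzed. Treat these counts as relative, because injections do not label every dividing cell.

6. For each region, calculate knockdown as 1 − (mean AraC count ÷ mean vehicle count). Pooling the regions would hide the distinction that you need to see.

7. Read the two values together. A fall in the amygdala permits the main experiment. No fall in either sample calls for examining the pump, dose and sample size. A fall confined to the periventricular sample means that this regimen cannot test the amygdala's new cells. Try local infusion next and repeat the measurement, since its success is not assured.

8. Approve the behavioral cohort only for a regimen that has lowered the count in the amygdala punch itself.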